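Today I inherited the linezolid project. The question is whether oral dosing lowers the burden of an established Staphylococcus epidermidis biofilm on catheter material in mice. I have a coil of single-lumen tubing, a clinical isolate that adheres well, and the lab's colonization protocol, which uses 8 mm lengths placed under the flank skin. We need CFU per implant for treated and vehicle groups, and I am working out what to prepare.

I must slit each length into open halves before inoculating, then lay each half hollow side down on the tissue. Our existing protocol only had to grow biofilm, and whole tubes do that well. Now a drug has to reach it. With no blood passing through, and with tissue and immune cells stopping up the ends, the interior could stay largely untreated. I would sonicate those survivors onto my plates and wrongly call linezolid inactive.

I will make the halves equal in size and place the vehicle implants the same way. Before closing each wound, I will look for pieces that have turned over or stacked, and I will record their position again at harvest.

Dosing can start when untreated counts stop rising. Each mouse will contribute one mean log10 CFU, and my effect estimate will be the vehicle average minus the linezolid average.

I cannot predict the benefit, because the evidence is sparse and linezolid might enter whole tubes adequately. Including both forms in my pilot would tell me. My report will claim only activity against biofilm exposed to tissue.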